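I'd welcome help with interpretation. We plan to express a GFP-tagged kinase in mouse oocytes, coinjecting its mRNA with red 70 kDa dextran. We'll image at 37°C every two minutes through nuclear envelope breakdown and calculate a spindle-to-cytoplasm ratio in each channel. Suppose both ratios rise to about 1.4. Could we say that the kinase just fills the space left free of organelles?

That inference rests on a single comparator whose neutrality is assumed. When a comparator produces the effect on its own account, a real effect measured against it dwindles. Cell biologists face this when they give control cultures fresh medium: refeeding alone partly suppresses the histone marks caused by Chlamydia, leaving less room to see a drug suppress them.

Your dextran's 1.4 might reflect free space, or it might reflect dextran's own behaviour. In the second case, you would be discarding real kinase enrichment, so the match alone would leave the question open.

In C. elegans embryos, dextran accumulates in the spindle region after breakdown, with similar timing across sizes, whereas polyethylene glycol (PEG) and free fluorescent proteins do not. The reason is unknown, and I can only suspect the same in oocytes. Test a different chemistry, starting with nonreactive rhodamine-PEG of roughly 20–40 kDa, and measure free GFP in separate oocytes. If both also reach 1.4, your space explanation is supported. If both settle near one, drop dextran as the baseline and report the kinase as enriched relative to PEG, without claiming specific binding.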